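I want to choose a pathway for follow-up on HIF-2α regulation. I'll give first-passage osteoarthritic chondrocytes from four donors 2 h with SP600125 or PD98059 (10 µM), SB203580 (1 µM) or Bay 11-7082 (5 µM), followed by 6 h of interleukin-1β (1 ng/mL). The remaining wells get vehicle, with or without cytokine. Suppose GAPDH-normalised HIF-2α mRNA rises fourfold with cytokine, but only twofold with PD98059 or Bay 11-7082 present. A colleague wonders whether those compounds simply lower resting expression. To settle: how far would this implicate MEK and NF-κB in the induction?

Let's put resting expression at 1 and stimulated expression at 4, so the cytokine adds three units and each compound removes two. If a compound only removed a separate resting contribution, even abolishing it would leave us at 3. For our colleague to be right, it would have to scale everything down, taking the baseline to 0.5 while leaving fourfold induction intact. Osteoarthritic cells do have resting signalling, and our wells can't exclude this. However, it requires halving the message within eight hours while sparing the response to a cytokine that strongly activates these same pathways, which is the less likely reading.

What else are we adding? DMSO is covered by matched vehicle wells, as are medium changes and handling. PD98059 can also affect MEK5 and the aryl hydrocarbon receptor. Bay 11-7082 reacts with cysteines, including those of upstream ubiquitin enzymes and phosphatases, so its effect is less securely assigned to NF-κB. It can also injure cells, although simple cell loss largely normalises out. To manufacture the whole effect through our reference, GAPDH mRNA per cell would have to double, which is unlikely this quickly.

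We can therefore reasonably implicate both MEK and NF-κB as contributors, with each inhibitor removing about two thirds of the rise above vehicle baseline. That is enough to choose a follow-up, though it doesn't establish direct regulation or rank the two. We could start with NF-κB using RELA knockdown, confirm MEK with an unrelated inhibitor, and include unstimulated treated wells then to measure any resting contribution.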